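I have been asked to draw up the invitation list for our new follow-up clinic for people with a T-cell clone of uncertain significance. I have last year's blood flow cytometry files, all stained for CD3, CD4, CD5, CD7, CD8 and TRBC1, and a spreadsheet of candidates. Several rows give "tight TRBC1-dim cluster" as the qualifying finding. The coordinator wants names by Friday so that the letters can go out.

Each letter tells someone they have a clone, so I need to establish that first. With TRBC1 alone, dim clusters are a common artefact, even in benign blood. Those rows therefore become "indeterminate for clonality", and their letters wait. I will regate using the other markers, since cells chosen for dimness inevitably look uniform. Then I will request TRBC1 and TRBC2 in one tube, looking for over 85% of one isoform, or an independent clonality assay. Only demonstrated clones qualify. Unresolved cases stay pending, because a clone remains possible.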